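A control that does some of the treatment's work makes the treatment look weaker than it is. Take cells infected with Chlamydia, which accumulate methyl marks on their histones. Replace their medium to add a compound, and the fresh medium itself partly suppresses those marks, possibly by resupplying the enzymes that erase them. The compound has less left to reduce.

Or take fly neurons, silenced with tetanus toxin light chain to see whether their branching changes. The comparison animals carry an inactivated version, which can slightly alter branching too, perhaps through residual activity. Any shift that the groups share vanishes on subtraction. The biology differs, but both baselines can slide toward the result being sought.

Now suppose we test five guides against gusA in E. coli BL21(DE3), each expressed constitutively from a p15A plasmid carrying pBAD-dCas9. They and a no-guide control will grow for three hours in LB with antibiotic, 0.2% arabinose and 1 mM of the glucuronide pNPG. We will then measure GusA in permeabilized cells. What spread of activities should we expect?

Look at what comes along with the intervention. Arabinose is there to deliver dCas9, as fresh medium delivers a compound, and the no-guide cells, like the control flies, are trusted to be unaffected. Yet this dose keeps GusA low, probably through catabolite repression. Expect low activities throughout, with little to distinguish your best guide from a mediocre one.

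The fly worker adds a group with neither toxin. We can go further and drop the disturbance altogether, because this particular construct leaks enough dCas9 for roughly 100-fold knockdown. So the main experiment should contain no arabinose. Dilute overnight cultures 1:50 into selective LB with 1 mM pNPG, keeping one extra control without pNPG. After three hours, wash, permeabilize and assay. Look for about a hundredfold gap between the two controls, with good guides near the bottom of it.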